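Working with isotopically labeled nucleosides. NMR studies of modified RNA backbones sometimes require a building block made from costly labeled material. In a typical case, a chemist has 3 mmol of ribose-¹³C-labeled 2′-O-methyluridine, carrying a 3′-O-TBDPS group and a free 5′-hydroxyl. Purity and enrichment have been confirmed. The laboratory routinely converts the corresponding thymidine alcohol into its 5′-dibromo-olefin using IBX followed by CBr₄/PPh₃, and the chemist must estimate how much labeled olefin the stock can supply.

The significant detail is the combination of a 2′-methoxy group and an unprotected uracil. Unlike thymidine, this substrate can emerge from oxidation and olefination largely as a polar product that resists further heating. Reaction between base and aldehyde, encouraged by a C3′-endo pucker, is a plausible but unconfirmed cause. The base should therefore be benzoylated at N3 before any aldehyde is made.

Because benzoyl chloride also acylates alcohols, first mask the 5′-hydroxyl with dimethoxytrityl. Then stir with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at ambient temperature. Following workup, release the alcohol with 3% trichloroacetic acid in dichloromethane containing triethylsilane (3 equivalents), and purify it. Oxidize behind a shield with IBX (2.5 equivalents, acetonitrile, 85 °C bath, two hours), then olefinate the crude aldehyde with premixed CBr₄ (2 equivalents) and PPh₃ (4 equivalents).

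The last two steps cost about half the material. Multiplying the moles of tritylated intermediate by 0.35 estimates the final amount, here about 1 mmol before allowing for tritylation losses. Rehearse with unlabeled compound.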